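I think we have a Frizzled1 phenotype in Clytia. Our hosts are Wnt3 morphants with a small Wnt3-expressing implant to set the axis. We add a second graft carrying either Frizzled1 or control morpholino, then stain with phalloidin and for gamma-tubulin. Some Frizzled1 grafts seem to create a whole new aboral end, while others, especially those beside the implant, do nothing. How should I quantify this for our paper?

Find out first whether those new ends sit on bumps. An incompletely integrated graft can organise an aboral pole by itself, even with control morpholino.

Turn off the gamma-tubulin channel and reconstruct the actin surface of uncompressed embryos. Using ungrafted ectoderm as your baseline, flag raised grafts, rosettes and smooth borders wrapped in elongated cells. Analyse these separately, give their frequency in both groups, and add controls if you have only a handful.

For the flush, unflagged remainder, compute atan2(Δy, Δx) from apical centroid to basal body, classing offsets under 1 µm as unpolarised. Compare circular means and spreads within the patch and orally, laterally and aborally, with embryos as replicates.

Strabismus and Flamingo knockdowns reverse aboral neighbours while sparing the other sides. Nearby Wnt3 masks this, so record distances and draw nothing from negatives beside your implant.

Those patterns are thinly documented, and Frizzled1 may differ. A pole unique to well-integrated knockdowns could be real. Test it in flat tissue by injecting morpholino and tracer into one blastomere around the 16-cell stage.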